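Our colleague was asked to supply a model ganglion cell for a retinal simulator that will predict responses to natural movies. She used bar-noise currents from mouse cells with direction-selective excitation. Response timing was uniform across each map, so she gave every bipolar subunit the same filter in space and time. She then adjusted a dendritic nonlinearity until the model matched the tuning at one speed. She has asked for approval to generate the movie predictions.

The predictions should wait, because the identical subunits were assumed. A current recorded at the soma blends many overlapping receptive fields, even under excellent voltage clamp. Uniform timing in that blend says little about their separate shapes. Gradients in width, elongation axis or surround can rival a kinetic gradient in strength, so her nonlinearity may be compensating for missing spatial structure. It could then fail when object size or speed changes.

She should build the subunits from measurements. This means imaging glutamate at individual terminals during bar noise at several orientations and averaging responses by position in 20 ms bins. The central position gives kinetics, the profile at peak gives width, and the flanks give the surround. She should place each fitted input at its measured location, sum them, and predict unused moving-bar trials across speeds. Replacing one property at a time with its mean will reveal which variation the simulator must retain.

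These spatial mechanisms rest on optimized models and may be absent here. The prediction test should decide whether an extra nonlinearity is needed.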